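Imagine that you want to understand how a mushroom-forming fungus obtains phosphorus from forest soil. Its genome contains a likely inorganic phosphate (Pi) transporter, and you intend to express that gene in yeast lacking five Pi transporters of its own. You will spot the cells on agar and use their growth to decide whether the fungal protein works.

Think about what you would write if nothing grew on Pi alone. "Inactive" is tempting, but a candidate can fail that test and outgrow the empty vector when the plate also contains 1 mM glycerol-3-phosphate, or G3P. Our knowledge of this stops at one plant protein, EgPT8, whose plates are read by eye, although it also raises liquid growth and cell phosphorus with both sources. Your fungus may or may not follow suit.

So pour three kinds of plate, with Pi, with G3P, and with both. Starve your cells of phosphate for four hours, adjust to an OD600 of 0.5, and spot tenfold dilutions beside the vector and a known transporter. Look on days three and six. On Pi alone, the known transporter must grow while the vector does not.

Remember that G3P feeds the vector strain too, so you are looking for an advantage. If it is equal on G3P alone, the substrate is unresolved. If none appears anywhere, report no detectable activity. If it needs Pi or increases with Pi, do a tracer uptake assay before claiming transport.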